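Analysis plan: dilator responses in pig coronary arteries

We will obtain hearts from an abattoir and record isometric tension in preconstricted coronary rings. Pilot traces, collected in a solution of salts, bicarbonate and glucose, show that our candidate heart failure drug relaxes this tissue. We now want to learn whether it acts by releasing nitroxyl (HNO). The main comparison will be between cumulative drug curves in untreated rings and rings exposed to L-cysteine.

All solutions will be supplemented with 26 µM EDTA. Keeping the pilot recipe would risk a false negative, since cysteine can leave a known HNO donor uninhibited when no chelator is present. That evidence is limited to one donor in rat mesenteric arteries, where EDTA restores inhibition, so we will verify the assay in pig tissue.

Each heart will supply four rings, receiving drug or Angeli's salt, each with or without a five-minute pretreatment with 3 mM cysteine. Any disease group added later will need its own Angeli's salt pair.

We will estimate the change in maximal relaxation and ΔpEC50 (untreated minus cysteine), both with confidence intervals. The fold shift is 10^ΔpEC50. A loss of either potency or maximum will qualify as inhibition.

Inhibition of both agents will support HNO without proving it, because cysteine also interferes with some other dilators. Inhibition of Angeli's salt alone will count against extracellular HNO. If neither is inhibited, we will declare assay failure and check whether the EDTA concentration suffices.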